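Dear student,

Whenever a number can be raised in two ways, a sample well supplied with one will seem rich in the other.

Bacterial surfactants are often ranked by the halos they make on oil-sprayed plates. A far-travelling molecule has an advantage there, and a highly active one can rank low, probably because poor solubility holds it near the colony. A second assay, on colony extract, can expose the disagreement.

Similarly, calcium imaging can make activity seem to propagate more strongly in one animal merely because more of its neurons were recorded. The sensible precaution is to plot the estimate against cell count, then compare animals at a common, adequate count.

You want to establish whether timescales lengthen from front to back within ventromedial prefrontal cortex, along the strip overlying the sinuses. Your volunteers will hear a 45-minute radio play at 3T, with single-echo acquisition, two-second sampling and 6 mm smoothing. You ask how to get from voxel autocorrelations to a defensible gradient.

Along that strip, the ease of measurement changes together with position, so any estimate sensitive to it will acquire a gradient for free. Think of decay time as the halo and signal quality as the cell count, with one twist: here the poorer recording can score higher. Low-signal voxels can have longer autocorrelation, probably because smoothing removes fast noise and spares slow artifacts. You might present the outline of the sinuses as a cortical hierarchy.

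The literature is divided, so let your data decide. You have no second assay, but you can measure the intruding quantity. Fit A(t) = a·exp(−bt) + c and record when it reaches 0.1, flagging fits that never do. Plot those times against temporal signal-to-noise ratio, the mean before denoising over the temporal standard deviation, and regress it out. Do likewise in an independent dataset, and claim a BOLD gradient only if both residual maps show it.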